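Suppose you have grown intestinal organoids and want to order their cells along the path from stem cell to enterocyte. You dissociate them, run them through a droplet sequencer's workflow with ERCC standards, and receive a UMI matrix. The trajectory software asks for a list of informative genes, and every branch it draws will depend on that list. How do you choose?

Discard the ERCC rows and select genes against calculated Poisson noise. Spike-ins can fluctuate much more than cellular transcripts do technically, so a curve fitted to them may reject the very genes that trace differentiation.

Call each cell's endogenous total N, the gene's count k, and the cell number n. Compute M = Σk/ΣN, then V = ΣN(k/N − M)²/(n − 1). Sampling alone makes these about equal, so give the software genes whose V clearly exceeds M. Experience varies between laboratories, so first plot both logarithmically and confirm that scarce transcripts follow the diagonal.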